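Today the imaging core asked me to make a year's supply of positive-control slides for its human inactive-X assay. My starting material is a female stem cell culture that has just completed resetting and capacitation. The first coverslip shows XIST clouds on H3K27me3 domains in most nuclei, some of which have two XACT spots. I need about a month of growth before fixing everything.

My slides are useless if those domains disappear, so I should grow the cells in E8. Staying on a Wnt inhibitor in XAF (XAV939, Activin A and FGF2) would not preserve them, and could cost me all XIST in under two months. The double XACT spots are acceptable, since XACT sometimes lingers after inactivation. They signal erosion only when XIST and H3K27me3 domains are both missing. E8's advantage is temporary and thinly documented, so I will freeze a reserve, recount at three weeks and at harvest, and fix as soon as possible.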